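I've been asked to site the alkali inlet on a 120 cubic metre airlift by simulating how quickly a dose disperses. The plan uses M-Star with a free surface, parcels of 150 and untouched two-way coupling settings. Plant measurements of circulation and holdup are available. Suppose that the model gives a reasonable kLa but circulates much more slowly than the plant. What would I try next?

Before refining anything, I notice that this vessel's only engine is being simulated through proxies, each standing for many bubbles. A proxy can carry the right volume and still transmit too little force, leaving a flow that is weak for purely numerical reasons.

With M-Star's customary square-root weighting, my 150 bubbles would act on the broth like a dozen. Alkali would seem to linger, and I might recommend extra inlets that we don't need. The reasonable kLa is no defence, as weak circulation holds gas longer and props up the interfacial area.

My next move is therefore to check and raise the third-law coupling exponent. A value of 1 recovers individual-bubble velocities in a pilot vessel, but at my scale it can concentrate too much force in single cells. I'll watch for an unstable surface and gas fractions above one, and fall back to 0.9 if they appear, remembering that this passes on only about 60% of the force.

In that case I'll run several parcel sizes N and fit mean velocity as U = U₁N^β, treating U₁ as a rough estimate for individual bubbles. Since a reduced exponent may also mimic real swarm effects, I'll choose the final exponent and parcel size together, against the plant's circulation and holdup.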